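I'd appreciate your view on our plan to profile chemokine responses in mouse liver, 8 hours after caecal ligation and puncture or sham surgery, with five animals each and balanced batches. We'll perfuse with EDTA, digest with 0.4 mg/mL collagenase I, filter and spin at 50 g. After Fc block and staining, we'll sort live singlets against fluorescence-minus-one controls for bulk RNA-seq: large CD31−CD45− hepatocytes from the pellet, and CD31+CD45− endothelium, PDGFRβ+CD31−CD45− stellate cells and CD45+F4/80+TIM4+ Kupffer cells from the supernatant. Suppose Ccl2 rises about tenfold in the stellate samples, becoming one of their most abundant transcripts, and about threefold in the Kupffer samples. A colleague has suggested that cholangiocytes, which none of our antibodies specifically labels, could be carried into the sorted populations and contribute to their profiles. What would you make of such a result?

Let me think about where cholangiocytes would actually go. They can make Ccl2 during inflammation, but they are negative for PDGFRβ, CD31 and CD45, so they fail the positive gates for all three supernatant populations. They don't need their own antibody to be excluded. Your only negatively defined population is the hepatocytes, and there the 50 g spin and large-cell gate select against the much smaller cholangiocytes.

A few could still slip through as doublets or sorting errors. Could that produce your stellate result? If they made up, say, 1 or 2% of the sample's RNA, they would need to express Ccl2 at roughly 50 to 100 times the level of one of the sample's most abundant transcripts. That isn't credible. The Kupffer rise is smaller, but those cells must pass three positive markers, and Ccl2 induction is an ordinary macrophage response to sepsis. Krt19 and Epcam will be in your data anyway if your colleague wants reassurance, and I wouldn't change the panel.

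Sham livers undergo the same digestion and sort, and your batches are balanced, so I'd take the result at face value, assuming it is consistent across mice. At 8 hours, sepsis induces Ccl2 in both populations, about threefold in Kupffer cells and tenfold in stellate cells, making stellate cells a strongly responding source of hepatic Ccl2 transcript.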